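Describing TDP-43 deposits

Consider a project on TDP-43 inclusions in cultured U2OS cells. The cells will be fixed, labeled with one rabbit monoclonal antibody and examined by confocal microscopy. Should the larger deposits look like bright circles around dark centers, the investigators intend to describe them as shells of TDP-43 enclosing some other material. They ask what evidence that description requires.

In fixed HEK293T cells overexpressing mutant huntingtin exon 1, the antibody PHP9 fills inclusions that the antibody P90 only outlines. This is not established for TDP-43, but the same behavior would make a solid deposit look like a shell. Co-stain one sample with a second TDP-43 clone from another host species, and image both channels through the centers. If it fills the rings, report cores that are neither empty nor closed to all antibodies. If it also gives rings or stains faintly, conclude nothing about the cores and try another clone.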